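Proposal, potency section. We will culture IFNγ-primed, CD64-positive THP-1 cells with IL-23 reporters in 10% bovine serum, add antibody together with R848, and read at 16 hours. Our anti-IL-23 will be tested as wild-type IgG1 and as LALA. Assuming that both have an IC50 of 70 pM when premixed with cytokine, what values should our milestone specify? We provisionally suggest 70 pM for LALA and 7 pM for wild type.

Review. These figures carry a potency measured against a fixed, pre-bound pool over to a target released continuously beside its receptors. Interception is probably the harder job, because the inhibitor gets no time alone with its target and faces high concentrations near the source.

Here the THP-1 cells will supply neighbouring reporters with new IL-23 for hours. Treating LALA as the unchanged reference therefore makes both forecasts about tenfold too low, and two sound antibodies would miss the milestone.

It is the wild type that stays near its soluble IC50, while the silenced version loses potency. Anchoring to CD64 appears to repay the cost of co-culture, with no gain beyond that. Please forecast about 70 pM for wild type and 350 to 1,400 pM for LALA, and call these range-finding estimates, since the evidence is narrow. Specify twelve threefold dilutions from 100 nM, confirm both plateaus, and report each antibody's shift from its own baseline alongside the ratio between them.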